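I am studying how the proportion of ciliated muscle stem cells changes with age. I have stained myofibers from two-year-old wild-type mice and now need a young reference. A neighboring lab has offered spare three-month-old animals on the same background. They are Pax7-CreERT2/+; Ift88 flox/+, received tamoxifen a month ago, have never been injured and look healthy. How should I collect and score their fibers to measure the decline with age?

Choose different young mice. The offered animals have had one Ift88 copy deleted in their muscle stem cells, which can lower ciliation and weaken regeneration despite a healthy appearance. Their ciliation may even approach that of old mice, where only about a third of these cells have cilia. Much of your age effect could disappear.

Use young wild-type animals matched to the old ones for background, sex and handling. Isolate about 20 uninjured fibers from each of at least four mice per age. Identify stem cells with PAX7, ciliary bases with FOP and shafts with detyrosinated tubulin. Require a shaft, since the base persists without one. Record cilia as absent, below 1 µm or longer, and compare percentages with the mouse as the unit.

Evidence for the size of the single-copy effect is limited. To check it, score the donated mice as their own group beside Cre-positive, tamoxifen-treated +/+ littermates. Finding some cilia on their fibers would not qualify them as a normal reference.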